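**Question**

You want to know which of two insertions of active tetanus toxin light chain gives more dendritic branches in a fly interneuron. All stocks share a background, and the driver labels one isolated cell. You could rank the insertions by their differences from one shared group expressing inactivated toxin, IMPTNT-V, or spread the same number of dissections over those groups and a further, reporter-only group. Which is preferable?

**Model answer**

Overlapping arbors often spoil such counts, but only one cell is labelled here. More relevant is the use of a disabled construct as zero, since any effect it has enters every difference. A tension sensor with one anchor removed, for example, can read higher than the working sensor and make tension appear negative.

IMPTNT-V can slightly alter branching, perhaps through residual activity, and so can hide a subtle change from normal. This question, however, asks only for a ranking. With mean counts A and B for the insertions and I for the control, (A − I) − (B − I) equals A − B, whatever I is.

Take the first design, which leaves more brains for the groups being ranked. Report A − B with its confidence interval.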